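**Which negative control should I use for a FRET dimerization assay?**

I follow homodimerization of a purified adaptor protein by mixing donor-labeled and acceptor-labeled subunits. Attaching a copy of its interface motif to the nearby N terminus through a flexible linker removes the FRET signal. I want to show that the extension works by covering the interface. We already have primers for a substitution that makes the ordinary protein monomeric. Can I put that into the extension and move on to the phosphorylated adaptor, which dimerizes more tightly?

**Best answer**

Borrowing a known interface mutation is the standard choice, but the resulting extension may still block dimerization completely. Your monomeric mutant has damage on both contacting surfaces. The extension would carry one damaged surface, tethered beside a healthy one.

Estimate the open fraction as 1/(1 + C/K), where C is the extension's effective concentration and K is its dissociation constant when untethered. For illustration, if C is 10 mM, even a feeble K of 1 mM leaves only about a tenth open. You could lose FRET with both extensions and wrongly blame the fusion.

Scramble the motif instead. Keep the composition and linker, and shift the key contacts out of register. Compare unfused, native-extension and scrambled proteins at matched concentrations and labeling. The block is specific if the native extension suppresses FRET while the scramble matches unfused protein. If the scramble also suppresses it, try another scramble and the linker alone.

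Repeat this after phosphorylation, because a site that holds its partner better may hold the extension better too. This advice rests on one enzyme, so your own comparison matters.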